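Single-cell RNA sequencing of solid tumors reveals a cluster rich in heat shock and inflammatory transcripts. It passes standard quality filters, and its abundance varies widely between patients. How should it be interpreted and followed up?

The likeliest explanation is dissociation or handling stress. Warm digestion and ischemia induce heat shock, immediate early and inflammatory genes in viable cells, which therefore pass standard filters. Differences in handling could also explain the variation between patients. The main alternative is a real stress state, perhaps driven by hypoxia, necrosis or treatment, and the two can coexist.

Start with the existing data. Score cells against a published dissociation signature, looking for FOS, JUN, EGR1, ATF3, HSPA1A and DNAJB1. Plot each patient's cluster abundance against time to processing, digestion length and batch. A program shared across unrelated lineages that tracks handling suggests artifact, whereas one confined to a lineage or malignant subclone that tracks pathology suggests biology. Gene identity alone cannot settle it, because real stress uses the same genes. Subcluster to recover the underlying cell types, checking for doublets and ambient RNA as you go.

The most decisive quick test is RNAscope on promptly fixed tissue from the same tumors. Take three to five patients from each extreme of abundance, and probe two or three cluster markers plus a lineage marker, with an RNA quality control. Localized signal that follows the single-cell abundance supports a real state. Absence in well-preserved tissue points to dissociation. Single-nucleus sequencing of matched frozen tissue is a good fallback, although neither method excludes surgical ischemia, for which immediately preserved biopsies are the best control.

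If it is artifact, flag the cells and repeat key analyses with and without them. Deleting them outright can skew cell proportions, and regressing out the signature can erase real inflammation. For future samples, standardize collection times and compare your usual digest with cold-active protease at about 6°C on a split specimen.

If it holds up in tissue, map its niche and test clinical associations in an independent cohort, treating patients as the replicates and adjusting for handling.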